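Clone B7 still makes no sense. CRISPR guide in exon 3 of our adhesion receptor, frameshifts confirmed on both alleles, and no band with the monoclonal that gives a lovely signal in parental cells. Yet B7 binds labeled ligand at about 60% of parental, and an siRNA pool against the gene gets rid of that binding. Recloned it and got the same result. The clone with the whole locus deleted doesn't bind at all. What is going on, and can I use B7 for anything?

B7 is almost certainly making an altered receptor that still binds ligand but has lost your monoclonal's epitope. The siRNA result and the full deletion both tie the binding to your gene, and recloning makes contaminating parental cells very unlikely.

There are two main ways this happens:

- Most likely, the cells skip exon 3 or use a cryptic splice site, restoring the reading frame. Check whether exon 3's length is divisible by three, alone or together with a neighboring exon.
- Translation may instead start downstream of the frameshift. This is less likely if your receptor needs an N-terminal signal peptide to reach the surface.

The quickest test is RT-PCR from exon 1 to exon 5 or 6 in parental, B7 and deletion cells, followed by sequencing every product. An in-frame product points to splicing rescue. If you find only frameshifted transcripts, look for downstream in-frame start codons and use 5′ RACE to check for an alternative first exon.

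Alongside that, blot all three lines with an antibody against the C-terminus. Treating the lysates with PNGase F helps, because glycosylation can hide a small size change. If no suitable antibody exists, try a ligand pull-down with mass spectrometry. Expressing the candidate cDNA in the deletion clone and recovering binding would settle it.

B7 can't serve as a knockout, and any conclusions that assumed it was one need revisiting. Use the deletion clone, ideally with a second independent clone and a wild-type rescue. For further knockouts, use paired guides to remove the locus or an essential binding region, and screen by ligand binding.

B7 could still be useful, since it may show that the missing region is dispensable for binding and help map your monoclonal's epitope. The 60% signal could reflect fewer receptors or weaker affinity, so run a saturation binding curve, then test adhesion and signaling. If it binds but fails at either, you may have a useful separation-of-function mutant.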